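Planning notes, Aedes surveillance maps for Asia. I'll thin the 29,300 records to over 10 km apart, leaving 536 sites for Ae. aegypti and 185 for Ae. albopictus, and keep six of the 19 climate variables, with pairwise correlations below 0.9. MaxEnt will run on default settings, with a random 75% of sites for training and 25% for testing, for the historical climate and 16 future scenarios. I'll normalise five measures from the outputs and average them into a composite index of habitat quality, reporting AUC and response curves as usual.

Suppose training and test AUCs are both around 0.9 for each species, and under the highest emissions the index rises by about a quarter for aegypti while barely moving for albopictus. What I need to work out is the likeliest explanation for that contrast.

Before reading the contrast biologically, I would ask whether the models have simply fitted their training records too closely. Overfitting severe enough to drive the result should leave test AUC well below training AUC, and yours agree for both species. Nearby sites make a random split somewhat optimistic, but with thinning, six predictors and roughly 400 and 140 training sites, an accident of one split is an unlikely explanation.

Next, using the same procedure does not ensure that extrapolation errors cancel between species. MaxEnt by default holds responses constant beyond the training range. If the aegypti curve is still high at the hot end while the albopictus curve is already falling, aegypti escapes any further penalty for extreme heat. That could inflate its advantage in the hottest lowlands. To create the whole contrast, though, those novel climates would have to account for most of the difference, whereas much of aegypti's gain should come at cool margins warming into conditions it already occupies.

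The index also need not share a scale between species if you normalise each separately. That affects how literally you can take a quarter, but would be less likely to manufacture a contrast that also appears in raw suitability, which you will already have to hand.

The likeliest explanation is a difference in the species' fitted climatic niches. Aegypti is more tropical and limited by cold, so strong warming opens higher latitudes and elevations while much of its existing range stays suitable. Albopictus already tolerates temperate conditions and has a lower thermal optimum, so northern gains are offset by losses in hotter areas. Your response curves and gain and loss maps should show that pattern. Report the quarter as a change in your index, and remember that a flat albopictus score can conceal a redistribution that matters for surveillance.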